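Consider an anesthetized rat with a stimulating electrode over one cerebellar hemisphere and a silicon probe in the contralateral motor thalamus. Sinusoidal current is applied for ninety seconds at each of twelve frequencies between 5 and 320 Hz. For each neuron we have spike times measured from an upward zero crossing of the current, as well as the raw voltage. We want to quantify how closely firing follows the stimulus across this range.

Thalamic firing reflects the pooled output of many Purkinje cells, relayed through the cerebellar nuclei. Folding points these cells in different directions, so opposite half-cycles probably excite different groups. A downstream neuron can then have two preferred phases, μ and μ + π.

Give a spike at time t the phase θ = 2πft, where f is the stimulus frequency. Let the peaks hold fractions p and 1 − p of the spikes, each with Gaussian spread σ radians. Since exp(iπ) = −1, the ordinary phase-locking value tends to

PLV1 = |mean(exp(iθ))| = |2p − 1| exp(−σ²/2).

At p = 1/2, this vanishes however precise the firing. Pairwise phase consistency and the Rayleigh test rest on the same sum and fail with it.

Now double each phase. The separation becomes a full turn, and p drops out:

PLV2 = |mean(exp(2iθ))| = exp(−2σ²).

Doubling also doubles the spread, so PLV1 remains better for a single peak. We therefore need the larger of the two. Compute both and plot histograms at every frequency, since shapes change and paired peaks are commonest near maximal entrainment.

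For N independent, unlocked spikes, each score exceeds r with probability about exp(−Nr²). Setting 2exp(−Nr²) = 0.01 gives 2.3/√N for their maximum. Allow for multiple frequencies with a conservative cutoff such as 4.2/√N, and vary it. Bursts violate independence, so check chance using false periods unrelated to the stimulus or its harmonics.

One sharp peak raises both scores, so call a significant response bimodal only when PLV2 exceeds PLV1. Plot both tuning curves and the bimodal fraction, remembering that shape does not prove wiring.

Finally, artifacts can also recur twice per cycle. Subtract a moving cycle-averaged template and compare spike waveforms across phases. A delay τ shifts phase by 2πfτ, so each peak's unwrapped phase slope against frequency, divided by 2π, should give roughly 5 ms.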